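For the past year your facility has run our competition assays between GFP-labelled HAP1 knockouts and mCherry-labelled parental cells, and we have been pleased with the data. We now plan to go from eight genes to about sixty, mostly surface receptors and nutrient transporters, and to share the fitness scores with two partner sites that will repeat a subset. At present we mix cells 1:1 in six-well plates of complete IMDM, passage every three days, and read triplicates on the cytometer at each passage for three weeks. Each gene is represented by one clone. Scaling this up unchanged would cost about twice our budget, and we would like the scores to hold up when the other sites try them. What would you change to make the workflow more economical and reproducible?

We would replace single clones with polyclonal knockouts, move to 96-well plates and read fewer time points. Clonal variation is the main threat to your scores, particularly as HAP1 clones differ in ploidy, which itself affects growth.

Use two independent guides per gene in one ploidy-checked Cas9 stock, competing each against mCherry cells carrying a safe-locus guide. Mix about five days after transduction and confirm editing by sequencing. Keep passaging every three days, but read only on days 0, 6, 12 and 18, replacing triplicates with two separate runs. That means 16 readings per gene instead of 24, with much less medium and no cloning. Include neutral and known-defect controls on each plate, and fill the edge wells with PBS.

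Give your partners the same frozen stocks, serum lot and gating template, and score the change in log ratio per control doubling. Standardise seeding density too, because nutrient depletion alters transporter phenotypes. Rich IMDM can mask these, so consider retesting neutral transporters in a physiological medium.

If this still exceeds your budget, a pooled screen with four guides per gene at 500 to 1,000 cells per guide is usually cheaper, reserving cytometry for hits. Clones remain useful where editing is poor.

We suggest piloting your original eight genes here and at one partner site to confirm cost and agreement, moving to 24-well plates if the small wells prove noisy.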